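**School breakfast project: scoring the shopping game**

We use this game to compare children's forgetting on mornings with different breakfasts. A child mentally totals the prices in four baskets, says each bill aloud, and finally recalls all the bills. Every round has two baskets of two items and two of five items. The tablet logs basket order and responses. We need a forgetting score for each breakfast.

A raw delay slope would probably understate forgetting. Bills requiring several additions are harder to remember, and our rounds tend to give them shorter waits.

1. Label each bill by its own basket size, because balancing positions leaves that cost in place.
2. Count the large baskets after it, since these extend retention.
3. Model recall of the spoken bill logistically on both variables, plus child, session and categorical position, to separate the effects.
4. Compare both coefficients between breakfasts, because a changed own-basket cost could otherwise pass for changed forgetting.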